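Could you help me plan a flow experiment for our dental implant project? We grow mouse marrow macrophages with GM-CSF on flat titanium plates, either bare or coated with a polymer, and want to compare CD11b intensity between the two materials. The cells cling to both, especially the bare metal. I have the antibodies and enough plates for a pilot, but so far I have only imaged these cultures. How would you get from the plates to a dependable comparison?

Your most important choice is how to detach them. If you digest in warm Accutase until each plate clears, the cells on bare metal will get the longest exposure. Warm digestion can reduce CD11b staining, so stronger attachment could look like lower expression. Even equal warm incubations need not cost both groups equal signal.

Wash with PBS lacking calcium and magnesium, cover with room-temperature Accutase, and stop after ten minutes on the bench however many cells remain. Move the loosened cells to cold medium containing 10% serum. Recover the others by gentle scraping in cold PBS and add them to the same tube. Spin for ten minutes at 300 × g, wash, and include a viability dye when staining.

This advice comes from modest evidence on plastic, so spend your pilot testing it on each material. Harvest companion plates with EDTA for 15 minutes on ice, then scrape. Using equivalent live gates, divide the Accutase signal by the EDTA signal. If that falls further below one than replicate noise explains, cut the digestion time or adopt EDTA. Look at viability and subset balance as well, since enzyme-free harvesting may leave nearly a third of the cells dead.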